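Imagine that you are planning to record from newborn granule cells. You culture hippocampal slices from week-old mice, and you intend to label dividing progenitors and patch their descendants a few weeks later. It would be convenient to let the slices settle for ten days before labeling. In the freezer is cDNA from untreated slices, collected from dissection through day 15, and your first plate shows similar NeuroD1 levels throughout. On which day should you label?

Ordinarily we would read steady NeuroD1 as a steady supply of neurons and choose the convenient day, but that assumes the marker behaves in a dish as it does in a mouse. Whole-slice NeuroD1 mRNA can look unchanged for a fortnight even though production shrinks to about a tenth within a week. Label on day 10, and you may have very little to patch.

So return to that cDNA and amplify DCX and Hes5. Take target Ct minus reference Ct, subtract the mean of that difference in freshly cut tissue, and call the result x. The percentage remaining is 100 × 2^−x. You should anticipate roughly half by the third day and 20–30% later. Remember that the supply of neurons falls further than these transcripts do. That argues for labeling as soon after cutting as you can.

The evidence here is narrow, so test your timing before booking the rig. Pulse sister slices with BrdU for 48 hours from day 0 or day 7, wait 14 more days, and compare BrdU/Prox1 double-positive cells per dentate area.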